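Can an experiment be decided before it begins? In cultured visceral fat from rats, the hormone angiotensin II turns down a gene for fat uptake if the tissue is collected at midday from fed animals. Fat taken at lights-on or after fasting appears unresponsive, probably because a signalling protein is then scarce.

Slices of mature brain organoids attach to coated glass when freshly cut, but can fail on the same coating after floating for a few days. The cut face possibly heals over. In each case, the tissue arrives at a standard test already shaped by what came before.

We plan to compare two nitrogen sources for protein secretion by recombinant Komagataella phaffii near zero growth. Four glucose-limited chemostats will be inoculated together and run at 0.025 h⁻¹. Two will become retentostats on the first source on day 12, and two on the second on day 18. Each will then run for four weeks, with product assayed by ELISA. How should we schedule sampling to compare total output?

The treatments have different lead-ins, and a lasting effect of the lead-in will be credited to the treatment. Here the chemostat corresponds to the donor's day or the slice's time afloat, and glucose scarcity is the test. The resemblance implies no shared mechanism. It is a separate observation, from one strain, that the longer chemostat phase can nearly double maintenance and reduce viability and biomass yield. With fewer living producers, the second source could look inferior whatever its merits.

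No sampling schedule repairs this, because time in the slow chemostat can alter adaptation even after steady state is reached. Choose each switch date, then inoculate so that every vessel gets 12 days of chemostat culture, about seven volume changes. Put both nitrogen sources in each round, and confirm steady state before switching. Then sample product, biomass and viability at matching times counted from the switch.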